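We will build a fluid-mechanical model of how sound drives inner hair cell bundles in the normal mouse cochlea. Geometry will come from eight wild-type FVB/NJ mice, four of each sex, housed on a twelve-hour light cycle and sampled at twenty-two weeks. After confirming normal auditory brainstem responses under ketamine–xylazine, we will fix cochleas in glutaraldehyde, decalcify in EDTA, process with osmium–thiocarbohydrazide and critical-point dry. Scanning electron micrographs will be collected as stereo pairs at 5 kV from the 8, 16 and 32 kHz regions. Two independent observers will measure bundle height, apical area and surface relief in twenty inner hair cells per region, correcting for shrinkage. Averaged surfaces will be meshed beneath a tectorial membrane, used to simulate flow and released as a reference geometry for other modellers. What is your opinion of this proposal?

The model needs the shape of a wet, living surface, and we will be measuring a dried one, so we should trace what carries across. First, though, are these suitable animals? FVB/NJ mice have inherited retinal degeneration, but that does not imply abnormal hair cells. Could their surfaces change by twenty-two weeks while hearing stays good? Reasoning only makes that possible. It has been found experimentally in this strain, on limited evidence, that inner hair cell cuticular plates can enlarge and acquire a small knob by about four months. That would alter the very area and relief we intend to mesh.

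None of our safeguards would flag it. Brainstem responses can remain normal with enlarged plates. Both observers would agree on the knob because it is really there, and averaging eight mice of one age would preserve it. Stereo pairs and the shrinkage correction deal reasonably with viewing angle and drying, but would simply recover the older shape. We have no young surface for comparison.

We should therefore build the reference from eight mice aged six to eight weeks, when the plates are still regular, and state strain and age on the released mesh.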